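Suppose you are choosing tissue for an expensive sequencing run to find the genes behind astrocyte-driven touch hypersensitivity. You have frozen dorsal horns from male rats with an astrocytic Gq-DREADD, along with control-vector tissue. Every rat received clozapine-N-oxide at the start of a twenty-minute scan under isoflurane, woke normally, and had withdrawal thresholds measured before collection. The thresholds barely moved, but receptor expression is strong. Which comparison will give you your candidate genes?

No comparison among these samples will reliably do so. Astrocyte activation appears to strengthen nociceptive synapses only when touch and movement accompany its first minutes. During that scan, the synapses probably weakened instead, so your supposed pain genes could reflect the opposite process. Control tissue cannot correct that.

Prepare a new cohort, inject the rats awake, and let them move immediately. Confirm that thresholds fall relative to control-vector rats, and then sequence those groups. The sensory explanation comes mainly from recordings, so let that behavioral check decide which tissue you use.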